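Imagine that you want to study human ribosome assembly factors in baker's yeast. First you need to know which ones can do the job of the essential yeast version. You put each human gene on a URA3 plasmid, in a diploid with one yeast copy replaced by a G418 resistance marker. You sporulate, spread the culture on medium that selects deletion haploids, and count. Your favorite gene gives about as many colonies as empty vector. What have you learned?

You have learned too little to reject it. Such plates can miss perhaps one real rescue in three, including partial rescue and even rescue by the native gene. So dissect tetrads for every negative, beside vector and native controls, and allow a week on nonselective medium. Watch for runts and third survivors. If they keep appearing, resist G418, grow without uracil, and fail on 5-FOA, your gene complements. The evidence is limited and laboratories report mixed results, so compare the two assays in your own hands.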